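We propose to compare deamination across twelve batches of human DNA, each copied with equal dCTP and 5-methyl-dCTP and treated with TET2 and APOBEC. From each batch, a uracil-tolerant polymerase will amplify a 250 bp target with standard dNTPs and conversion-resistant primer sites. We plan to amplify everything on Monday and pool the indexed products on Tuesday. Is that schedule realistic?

Most reviewers would worry about the polymerase stalling at uracil, but your chosen enzyme reads through it.

A less familiar concern is that extensively converted DNA is entering a routine amplification. When the target is long, that can leave almost no complete product, for unknown reasons. At about 10 kb, TET2/APOBEC-treated templates can need 5-methyl-dCTP in the PCR as well as in the initial copy, and overlooking this could cost you the week.

Your target, however, is 250 bp. Converted fragments of that size are routinely amplified with ordinary nucleotides in enzymatic methylation sequencing, so the long-template difficulty gives no reason to delay. I support the schedule as written. Use 200 µM of each standard dNTP, check and quantify the products as usual, and pool equal amounts on Tuesday.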